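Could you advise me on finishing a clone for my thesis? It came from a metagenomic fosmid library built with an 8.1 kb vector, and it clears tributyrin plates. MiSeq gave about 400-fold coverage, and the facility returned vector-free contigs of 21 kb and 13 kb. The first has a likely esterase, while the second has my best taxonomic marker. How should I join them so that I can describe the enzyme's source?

The usual approach is to scaffold across a presumed gap, but that assumes you cloned a single fragment. You may have two, with a full vector copy at each boundary, which your processed assembly would hide. Your circle would measure 42.1 kb with one backbone or 50.2 kb with two, and lambda can package either.

Start by restreaking and requesting the raw reads. In a pure clone, vector at all four contig ends points to two inserts, as does roughly doubled vector depth. Treat these as hints, since they are reasoned from the structure and remain untested.

Spend your effort on long reads. Keep the vector during assembly, and accept the circle only if individual reads bridge every backbone between unique sequences. Back this up using an enzyme with one backbone site and no insert sites. You should see either one fragment near 42 kb or two totaling about 50 kb.

If there are two inserts, your marker says nothing about the esterase's source. Classify that contig separately, and subclone the esterase, because either insert might cause the clearing.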